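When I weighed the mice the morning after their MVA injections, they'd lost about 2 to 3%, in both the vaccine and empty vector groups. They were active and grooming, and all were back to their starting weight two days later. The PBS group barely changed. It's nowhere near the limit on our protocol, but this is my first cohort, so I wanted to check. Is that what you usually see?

Yes, that's normal after MVA. A dip of 2 to 3% fits the brief innate response to the vector, when mice eat and drink a little less. Seeing it equally with empty vector, but barely with PBS, points to the MVA itself rather than your insert, and normal behavior with recovery in two days is what you want.

Carry on as planned, and weigh at the same time each day, since that's only about half a gram and daily fluctuation can be as large. You may see a similar dip after a boost. I'd only call the vet staff if weight kept falling beyond 48 hours, approached your protocol limit, or came with hunching, ruffled fur or lethargy.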